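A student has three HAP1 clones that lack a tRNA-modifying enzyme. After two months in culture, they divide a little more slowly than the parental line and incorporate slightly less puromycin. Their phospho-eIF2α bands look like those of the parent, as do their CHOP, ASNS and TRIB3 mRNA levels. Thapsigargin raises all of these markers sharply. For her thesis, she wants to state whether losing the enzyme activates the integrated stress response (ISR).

**1. What can she state now?**

She can say that the markers were unchanged and that weak activation remains possible. Adaptation may dampen phosphorylation and transcription together, so the negatives can all miss the same response. Thapsigargin establishes only that a large response is visible.

**2. What should she measure next?**

She should measure ATF4 translation. She transduces each line, at under 50%, with a red fluorescent protein behind ATF4's two upstream open reading frames, plus GFP under a separate copy of the same promoter. On four days, she records at least 5,000 single cells per sample by flow cytometry. R is the sample's median per-cell red/GFP divided by that day's median for vehicle-treated parental cells.

**3. What would establish activation?**

R must reproducibly exceed 1 across clones and return toward parental levels both with the ISR inhibitor ISRIB (500 nM, 24 hours, titrated for HAP1) and with enzyme re-expression. Evidence for this approach is limited and no cutoff exists, so she should check that falling GFP does not explain R, and test whether ISRIB affects the clones more than the parent.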